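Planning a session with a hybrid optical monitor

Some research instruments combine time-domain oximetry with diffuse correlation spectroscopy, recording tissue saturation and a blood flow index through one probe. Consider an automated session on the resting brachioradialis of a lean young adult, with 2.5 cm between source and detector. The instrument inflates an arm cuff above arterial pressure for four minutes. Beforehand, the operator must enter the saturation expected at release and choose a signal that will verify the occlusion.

Base the entry on comparable time-domain recordings, since desaturation rates transfer poorly between instruments. Starting near 70% and losing about 4 points per minute gives 70 − 4 × 4 = 54%, if the early slope holds. Continuous-wave rates, metabolic calculations and the assumption that deeper sensing means faster desaturation can all exaggerate the fall more than twofold. Verify occlusion by the collapse of the flow signal, because saturation may decline gently under a fully effective cuff. Support for this starting rate is limited, so refine it with first-minute slopes from pilot sessions.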